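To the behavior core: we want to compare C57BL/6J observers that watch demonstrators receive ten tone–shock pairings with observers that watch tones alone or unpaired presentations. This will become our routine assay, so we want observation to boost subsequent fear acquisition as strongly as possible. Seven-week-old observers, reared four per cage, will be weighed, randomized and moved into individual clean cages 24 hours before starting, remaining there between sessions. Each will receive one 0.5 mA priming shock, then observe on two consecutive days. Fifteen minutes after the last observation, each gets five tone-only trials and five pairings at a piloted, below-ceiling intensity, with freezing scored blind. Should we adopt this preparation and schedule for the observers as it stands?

Since you want the largest boost, a step that weakens it matters even if all groups share that step.

The priming shock could raise baseline freezing, but it also gives observers experience with which to interpret the demonstrator's distress, and your controls and below-ceiling intensity let you distinguish sensitization from learning. The 15-minute interval may carry over arousal, but the unpaired group shares that, and the first session will have had a day to consolidate.

The five tone-only trials measure observational memory, but they are also extinction trials, delivered just before acquisition. They follow twenty observed pairings, so the loss may be modest, but it works against your aim.

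The individual cages concern me more. They prevent cagemates from influencing one another, but they also remove young, group-reared mice from their companions and familiar odors. By testing, your observers will have been isolated for at least two days. Isolation can alter stress reactivity, responsiveness to other mice and fear memory, all of which this assay depends on. Randomization and blind scoring cannot reveal the cost, because every observer is isolated. You could get a clear paired-group advantage and still standardize a weakened assay.

The direction isn't certain, since brief separation can increase social interest and companions can buffer fear. That uncertainty is worth resolving once before the method becomes routine.

I wouldn't adopt it as it stands. Cut the tone-only trials to one or two, and run an initial comparison of your individual housing against observers kept with familiar cagemates. Include paired and unpaired observation under each housing condition, assigning and analyzing by original cage. Then adopt the housing that gives the larger paired-minus-unpaired gain in acquisition.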